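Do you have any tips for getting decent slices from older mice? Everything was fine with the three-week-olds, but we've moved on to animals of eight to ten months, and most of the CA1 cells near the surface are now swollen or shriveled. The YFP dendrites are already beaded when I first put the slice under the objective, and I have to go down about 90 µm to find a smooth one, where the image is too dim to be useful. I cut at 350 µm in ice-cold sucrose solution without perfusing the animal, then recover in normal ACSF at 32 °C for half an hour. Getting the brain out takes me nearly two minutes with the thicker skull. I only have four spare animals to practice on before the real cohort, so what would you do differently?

I'd add perfusion and NMDG recovery, which limits the sodium entry that swells adult neurons.

1. Under deep anesthesia, with protocol approval, perfuse 25 mL of cold, carbogenated NMDG-HEPES solution (pH 7.3 to 7.4, 300 to 310 mOsm). This makes slow dissection less damaging, but aim for a minute.
2. Cut at 300 µm in the same solution, advancing a fresh blade slowly.
3. Recover in NMDG at 32 to 34 °C for just 10 to 12 minutes.
4. Hold for an hour in room temperature HEPES ACSF with ascorbate and pyruvate.

Use two mice to compare NMDG and your usual recovery between hemispheres, looking for smooth dendrites 30 to 50 µm deep. If beading persists, check blade vibration before the third. Save the fourth for a full rehearsal.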